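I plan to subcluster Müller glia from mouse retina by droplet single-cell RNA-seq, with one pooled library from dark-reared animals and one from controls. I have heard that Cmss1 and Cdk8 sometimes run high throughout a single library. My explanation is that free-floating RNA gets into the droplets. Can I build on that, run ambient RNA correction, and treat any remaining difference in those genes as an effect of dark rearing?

No, because the shift can survive ambient correction. A technical artifact is possible, but so is real expression tied to individual mice or genotype. The effect is known in mouse cortical glia, so check your retinal data by plotting both genes by library in each cell type. Whatever the cause, it costs little to remove them from the variable features before PCA while keeping their counts, so do that. Your animals and preparation change along with the lighting, so attribute neither gene to dark rearing until you have replicate libraries.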